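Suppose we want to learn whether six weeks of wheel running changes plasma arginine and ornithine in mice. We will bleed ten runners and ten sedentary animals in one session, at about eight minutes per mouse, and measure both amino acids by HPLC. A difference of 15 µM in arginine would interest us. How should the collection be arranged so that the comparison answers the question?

Write each arginine reading as M = C − L, where C is the circulating concentration and L is any loss after the draw, leaving assay noise aside. The measured group difference is then the true difference minus the difference in mean L.

Keeping tubes on ice for one final spin assumes that L is negligible. Yet about two hours on ice leaves some mouse samples with arginine below 20 µM, against a usual fasted average of roughly 70–115 µM, and ornithine above 150 µM. The hold is probably responsible, so L could be several times our 15 µM target. Because only some tubes are badly affected, L cannot be trusted to cancel between groups or be corrected by a constant.

It follows that we must keep L small: draw into EDTA, centrifuge immediately, quick-freeze the plasma and store it at −80°C.

Any unavoidable delay must first be measured. Halves of one draw share C, so M(immediate) − M(held) estimates the extra loss. Split several draws per group, hold one half for the longest planned wait, freeze each plasma right after spinning and assay them together. We accept that wait only if every pair differs by much less than 15 µM.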